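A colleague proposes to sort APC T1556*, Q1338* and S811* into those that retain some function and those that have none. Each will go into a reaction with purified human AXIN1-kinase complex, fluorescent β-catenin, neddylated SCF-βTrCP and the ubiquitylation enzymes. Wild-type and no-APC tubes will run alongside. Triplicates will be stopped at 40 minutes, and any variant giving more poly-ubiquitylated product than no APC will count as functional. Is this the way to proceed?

The controls are right, but the plan is likely to label partly active variants as nonfunctional. With fully active kinases, ubiquitylation runs well without APC and wild type adds only a moderate amount, probably because little room is left for stimulation. Partly active truncations then show no clear gain over the baseline.

The main revision is to inhibit GSK3 partially in every tube, controls included. This suppresses the no-APC reaction most and spreads the comparison out.

First test wild type and no APC across a CHIR-99021 series that includes vehicle. With 150 nM AXIN1-kinase complex and 5 mM ATP, the working setting is 5 µM and a 30-minute stop. The drug competes with ATP, so retitrate whenever ATP or kinase levels change. Score poly-ubiquitylated β-catenin as a fraction of the lane total, and add a negative control lacking the AXIN1-kinase complex.

Expect about sixfold stimulation from wild type, about half that from both T1556* and Q1338*, and none from S811*. Schedule the pilot first, then run the triplicates at its best dose.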